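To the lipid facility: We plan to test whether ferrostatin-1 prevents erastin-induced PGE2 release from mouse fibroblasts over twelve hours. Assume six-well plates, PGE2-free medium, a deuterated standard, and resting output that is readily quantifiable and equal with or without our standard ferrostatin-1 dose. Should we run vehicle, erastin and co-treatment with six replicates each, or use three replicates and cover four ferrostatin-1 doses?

Reply: Any inference from what an inhibitor takes away invites the question of what else it inhibits, since that loss gets counted too. Endocytosis inhibitors, for unknown reasons, can reduce the attachment of DNA particles to cells and so exaggerate the block on entry.

The equivalent here would be ferrostatin-1 lowering prostaglandin release from healthy cells, making rescue look better than it is. But your resting output is unchanged by the drug, so vehicle is a valid baseline. Your medium also supplies no PGE2 for dying cells to leave unconsumed.

Take the three groups with six replicates at your standard dose, and read a return to vehicle levels as rescue.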